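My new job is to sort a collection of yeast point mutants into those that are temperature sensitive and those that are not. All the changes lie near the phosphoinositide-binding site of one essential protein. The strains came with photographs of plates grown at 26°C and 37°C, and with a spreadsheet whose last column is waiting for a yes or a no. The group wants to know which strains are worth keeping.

What would justify writing "no"? I would be claiming that the protein works across a range, having seen only its ends. That assumes more heat always makes things worse. Yet warming raises PI(4,5)P2, which might rescue weak binding, and a pocket mutant can grow at 37°C despite failing at 35°C.

For now, I will enter the apparent passes as growing at both tested temperatures, with the interval untested and sensitivity unresolved. I will discard nothing.

Next I need to spot the entire collection, especially those passes, at 26, 30, 35, and 37°C. I will verify the incubators, put wild type on every plate, and read growth after two days. Any strain that grows at 26°C and reproducibly fails at a higher setting earns a "yes," even if it recovers above that. The spreadsheet needs four growth columns, the construct tested, and a restrictive temperature taken from the poorest growth.

I may find no reversals, since the precedent is only a few related alleles. One round of spotting will tell me.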